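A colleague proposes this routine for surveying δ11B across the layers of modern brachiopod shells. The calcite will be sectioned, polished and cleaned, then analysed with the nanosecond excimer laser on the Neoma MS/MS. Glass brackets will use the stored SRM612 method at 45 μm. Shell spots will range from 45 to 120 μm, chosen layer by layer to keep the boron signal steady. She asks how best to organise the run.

The preparation can stay, but the run should be built around one spot size. Carbonate δ11B rises on a Neoma MS/MS with a nanosecond laser as the sample beam widens past the glass beam. Opening the spot in boron-poor layers therefore risks making them look isotopically heavy, which could pass for a biological pattern. A correction borrowed from a Neptune or a plasma-loading model would make matters worse, since both point to a fall.

First, use a spare section to find a size between 50 and 80 μm that gives about 40 mV of 11B in the poorest layer. Reproducibility at that level is typically better than 1‰. If 80 μm is insufficient, check accuracy at a larger shared size before adopting it.

Next, edit the stored glass method to use that same size, fluence and repetition rate.

Finally, place a homogeneous carbonate standard among the shell analyses and compare its mean with the accepted value. I recommend going ahead with these changes and dropping the layer-by-layer adjustment.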